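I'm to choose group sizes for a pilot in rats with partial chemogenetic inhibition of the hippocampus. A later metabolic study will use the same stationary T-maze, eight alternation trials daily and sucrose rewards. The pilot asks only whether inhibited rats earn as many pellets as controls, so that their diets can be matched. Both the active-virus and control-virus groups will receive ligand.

The ligand might affect appetite, but both groups get it, so that won't separate them.

What gives me pause is that we weaken one route to success and count only successes. A substitute route can keep such a count steady. In bacteria, deleting one defence against foreign DNA can awaken another, leaving DNA entry apparently unchanged. Our rats could probably lean on the look and feel of the arms, and their scores would then understate a spatial deficit. To detect that deficit, I'd want the maze rotated between runs.

But we're asking how much sucrose they earn on this very apparatus. A pellet has the same calories however the rat finds it, and any compensation belongs in the estimate. I'll keep the maze stationary, agree on the largest tolerable difference in daily pellets, and size the groups for an ordinary equivalence test, with the rat as the unit.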